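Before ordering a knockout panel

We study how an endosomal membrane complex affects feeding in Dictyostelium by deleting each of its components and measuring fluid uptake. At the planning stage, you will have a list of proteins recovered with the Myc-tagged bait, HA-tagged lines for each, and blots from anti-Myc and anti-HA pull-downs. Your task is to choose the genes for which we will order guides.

Order guides for proteins that reproducibly run with the bait on native gels and specifically co-precipitate in at least one direction.

1. Compare bait and candidate positions in mildly solubilized membranes first. This is the leading evidence, and it requires a complex that withstands native PAGE.
2. Probe the untagged parent with both antibodies. Otherwise, a heavy anti-HA background band could put every gene on the order.
3. Disregard failed reverse pull-downs. True members can fail them, so filtering this way leaves holes in the panel.
4. Answer an empty native lane with progressively lower detergent. The complex can lose one member during extraction and still look intact, so retagging, exclusion and the label "associated" must wait.
5. Mark gel-only candidates as provisional and those that remain pull-down-only as associated, so that their phenotypes are interpreted cautiously.
6. Keep an accepted member even if its deletion leaves the complex's mobility unchanged, as that can happen with real subunits.

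Support for these criteria is uneven across systems. Put a well-established member through them before ordering.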